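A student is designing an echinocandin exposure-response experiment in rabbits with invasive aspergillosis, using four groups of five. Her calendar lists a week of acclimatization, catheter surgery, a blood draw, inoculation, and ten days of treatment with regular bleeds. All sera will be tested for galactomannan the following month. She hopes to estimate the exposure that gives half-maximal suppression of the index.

**1. Which date most needs to move, and why?**

The first assay date must move forward. Some uninfected rabbits have persistently high indices, so they resemble treatment failures and tend to inflate the estimated exposure. She should test before surgery and again within a day before inoculation, reading the results before randomizing. She should prespecify a cutoff, starting from 0.5 and checked against uninfected animals, and replace rabbits that remain positive on fresh samples.

**2. Why not correct the data next month?**

High background can hide change, especially near assay saturation, so subtraction is unreliable. She could exclude affected galactomannan profiles, blind to treatment, while keeping their drug concentrations. However, she could no longer refill her small groups, and those rabbits would have undergone infection without yielding an interpretable antigen response.

**3. How many rabbits should she expect to screen?**

She needs 20/(1 − p) on average, where p is the fraction failing. If a third fail, that means 30. Little is known about prevalence, so she should test her first delivery before buying many reserves.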